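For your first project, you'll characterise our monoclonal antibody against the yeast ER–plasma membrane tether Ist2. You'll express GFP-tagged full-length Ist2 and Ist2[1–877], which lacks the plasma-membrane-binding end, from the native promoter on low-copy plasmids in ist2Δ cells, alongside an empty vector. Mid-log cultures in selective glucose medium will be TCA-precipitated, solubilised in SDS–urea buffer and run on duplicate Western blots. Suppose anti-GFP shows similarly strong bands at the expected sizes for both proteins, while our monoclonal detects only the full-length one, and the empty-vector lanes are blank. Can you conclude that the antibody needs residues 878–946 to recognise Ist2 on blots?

A band tells us that antibody has bound denatured protein at that position on the membrane, so let's ask what could leave the truncated lane blank. The obvious candidates are that the shorter protein is poorly expressed, degraded or lost during extraction, all plausible for a large membrane protein. But anti-GFP shows similar amounts of both proteins at their expected sizes, so the target is there. A local transfer failure on the duplicate blot is possible, but it would have to erase just that band, and we would ordinarily notice it on the membrane.

Next, could the positive band be something else? The empty-vector lanes are blank, which excludes an unrelated yeast protein, and the ist2Δ background removes endogenous Ist2. Recognition of GFP itself would have revealed both fusions.

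We also know that removing the tail changes where Ist2 sits in the cell, since it can no longer bind the plasma membrane. That could alter antibody access in immunofluorescence, but TCA precipitation of whole cells followed by SDS–urea removes compartments and binding partners, and largely eliminates folding differences.

What can survive that treatment is a covalent modification. If the monoclonal happened to recognise a phosphorylated site elsewhere, and that phosphorylation depended on cortical localisation, we would get the same pattern. That takes two extra assumptions for which we have no evidence, and even then the tail would be required for recognition of the protein made in these cells. Similarly, an epitope straddling residues 877 and 878 would be destroyed by the cut, but would still need residues from the deleted stretch. These possibilities limit how precisely we can place the epitope, while leaving the requirement intact.

So yes, we can conclude that the antibody needs residues 878–946 to recognise yeast-expressed Ist2 on blots, with little risk of being misled, and we can run the experiment as planned.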